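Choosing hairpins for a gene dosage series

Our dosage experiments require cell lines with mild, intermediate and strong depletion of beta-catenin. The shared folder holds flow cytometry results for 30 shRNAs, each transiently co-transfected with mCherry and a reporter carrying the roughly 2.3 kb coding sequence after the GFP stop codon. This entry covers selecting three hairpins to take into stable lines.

Most people would sort the spreadsheet and take a low, middle and high scorer. However, long inserts can hide potency, particularly at sites distant from GFP, so the "intermediate" hairpin might actually be strong.

1. Reclone the targeted regions as separate 400–650 bp sense fragments immediately after GFP's stop codon. This matters most, because it shortens the insert and brings every site closer.
2. Let neighbouring fragments share a site, so that you can see how much reporters disagree.
3. Transfect each hairpin with its matching fragment and mCherry. Include empty-vector and non-targeting wells for every fragment, since baseline brightness varies.
4. After 48 hours, multiply percent positive by geometric mean fluorescence for green (G) and red (R). Calculate knockdown as 100 × [1 − (G/G₀)/(R/R₀)], using that fragment's empty-vector G₀ and R₀. Prefer R/R₀ near one, because hairpins can shift fluorescence nonspecifically.
5. Choose levels separated by more than the disagreement between fragments, as smaller gaps are ties.
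6. Verify the order on endogenous RNA, because fragments may fold differently and support for this size range is limited.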